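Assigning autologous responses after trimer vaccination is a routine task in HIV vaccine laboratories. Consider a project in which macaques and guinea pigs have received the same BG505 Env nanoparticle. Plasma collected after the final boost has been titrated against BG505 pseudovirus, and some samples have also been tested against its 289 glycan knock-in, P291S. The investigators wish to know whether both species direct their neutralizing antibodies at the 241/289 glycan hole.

A mutation can disrupt more than one epitope. P291S blocks both hole antibodies and adjacent C3/V4 antibodies, so it cannot distinguish them. Evidence for this overlap is limited, and its frequency must be checked in the samples at hand.

Assay the parent together with individual 241, 289 and 465 knock-ins, single deletions of glycans 339, 363 and 392, and substitutions at 357–360 and 396. Include hole-specific and broadly neutralizing controls. Express each mutant ID50 as a percentage of the parental value, treating less than 50% as a loss. Noisy replicates require a lower threshold.

Assignment depends on combinations of losses:

- Sensitivity to the 241 knock-in with little effect from C3/V4 mutations supports the hole, subject to excluding fusion-peptide recognition.
- Sensitivity at 357–360 or 396 indicates the C3 region without specifying the site.
- A C3-region response that requires glycans 339/392 and tolerates the 241 knock-in supports guinea pig-type C3/V4, even if P291S escapes completely.
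- A C3-region response that is impaired by T465N but tolerates the other knock-ins supports C3/465, the usual macaque target. Whether T465N reliably separates the two sites is unknown.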